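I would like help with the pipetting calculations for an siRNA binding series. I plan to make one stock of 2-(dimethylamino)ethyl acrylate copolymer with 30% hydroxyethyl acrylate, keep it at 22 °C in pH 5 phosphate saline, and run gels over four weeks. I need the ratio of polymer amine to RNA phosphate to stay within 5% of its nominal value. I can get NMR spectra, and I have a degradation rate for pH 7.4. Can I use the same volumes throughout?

You can keep the volumes, but you will need several fresh stocks. Your true ratio is the nominal ratio multiplied by 1 − x, where x is the fraction of side chains released. An ageing stock could therefore make the RNA seem to need more polymer.

Scaling your neutral rate by base catalysis would suggest months of safety. In reality, pH 5 slows this polymer's hydrolysis by about a factor of ten instead of 250. Loss is also concentrated early, so a monthly average would mislead you.

Your tolerance gives a budget of −ln(0.95) = 0.051. Dividing by the initial rate constant at pH 5 gives the usable time, which is roughly three days for your copolymer.

Before starting, measure pH and released dimethylaminoethanol by NMR in a newly dissolved stock, then again three days later. Increase the buffer strength and repeat if the pH changes. NMR error is around two points, so look for less than 3% loss. If you see that, dissolve new polymer every three days. If you do not, group the gels into shorter sessions with a fresh stock for each.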